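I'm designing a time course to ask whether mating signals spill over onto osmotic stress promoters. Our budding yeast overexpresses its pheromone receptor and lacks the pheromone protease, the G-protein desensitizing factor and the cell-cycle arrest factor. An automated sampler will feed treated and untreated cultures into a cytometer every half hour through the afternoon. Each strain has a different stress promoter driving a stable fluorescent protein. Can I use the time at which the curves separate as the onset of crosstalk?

Add a matched constitutive reporter and sample it at every time point before assigning any onset. In yeast sensitized this way, pheromone increases reporter per cell even from constitutive promoters, up to roughly fourfold by five hours. Your curves could therefore separate without any crosstalk. Showing dependence on dose or Ste12 would not help, since the general increase has both properties.

Run triplicates, include reporter-free cells, and subtract their autofluorescence for each treatment and time. Save side scatter area (SSC-A) for every event.

If the constitutive curves stay together, analyze your raw ratios.

If they separate, calculate N = fluorescence/SSC-A for each cell and plot median N(treated)/median N(untreated) over time. Where this holds the control near one, use it for the stress promoters too.

If the control still drifts, try dividing each stress promoter's raw fold change by the control's at that time, which takes for granted that both gain about equally.

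Show raw and adjusted curves, and call an onset only where the response survives this check, confirming modest ones with reporter mRNA.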